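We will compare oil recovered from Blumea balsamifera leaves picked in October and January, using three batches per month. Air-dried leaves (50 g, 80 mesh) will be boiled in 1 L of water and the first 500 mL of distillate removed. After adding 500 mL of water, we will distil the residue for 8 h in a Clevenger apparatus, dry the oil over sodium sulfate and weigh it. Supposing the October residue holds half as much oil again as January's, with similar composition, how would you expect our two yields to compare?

Let's follow the oil. Drying, grinding and removing the first distillate all lose volatiles, including much of the borneol. Our 1.5-fold difference is defined in the residue, though, so those losses are already counted.

Could eight hours leave heavy components behind? It could, but with similar composition and equally fine powder, we should recover a similar fraction from each month. To erase the difference, October's recovery would have to be only two-thirds of January's, which is unlikely after such a long distillation.

What else takes a share? Water dissolves some oil, but the Clevenger returns it to the flask. Glass and sodium sulfate retain a film, and leftover borneol can crystallize in the condenser, although the first distillation reduces that risk. Proportional losses cancel, while fixed losses slightly raise the ratio. As a rough illustration, losing 20 mg each from 300 and 200 mg gives 1.56. Even from 150 and 100 mg, we get only 1.63.

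We should therefore expect October to yield about 1.5 times as much oil as January, with both weights somewhat below the true contents. We would report this as residue oil per 50 g of air-dried leaf, since it excludes the first distillate.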